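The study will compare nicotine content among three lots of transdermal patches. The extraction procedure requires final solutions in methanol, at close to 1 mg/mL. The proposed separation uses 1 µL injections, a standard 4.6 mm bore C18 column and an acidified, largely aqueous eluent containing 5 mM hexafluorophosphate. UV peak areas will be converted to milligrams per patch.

The eluent will be amended to 20 mM ammonium hexafluorophosphate in the aqueous component, with 5% acetonitrile and 0.1% formic acid throughout, at 25 °C. At 5 mM, even this tiny methanolic injection yields deformed nicotine peaks that vary from run to run. At 20 mM, it yields a good peak with a retention factor near 6.

Replicate 1 µL injections of the highest methanolic calibrant will be overlaid and compared, in shape and area, with the same load in mobile phase. The lots will be assayed once both sets are well shaped and stable.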